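Spinning down culture fluid is supposed to tell virologists whether cells are assembling non-infectious virus-like shells. They measure the shell protein in the pellet. Unfortunately, a mutant that makes no recognisable shells can turn up there in quantity, probably riding on bits of membrane.

Chemists, meanwhile, follow the breakdown of Prussian Blue nanoparticles by loss of colour. Moving them from water to neutral buffer also dims them, instantly and reversibly. In both trades, something else produces the same signal, and the estimate comes out too high.

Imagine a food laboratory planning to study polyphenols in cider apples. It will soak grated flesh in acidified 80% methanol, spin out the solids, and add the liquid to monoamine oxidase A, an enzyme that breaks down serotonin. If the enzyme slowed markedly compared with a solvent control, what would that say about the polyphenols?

A slowed enzyme, like a pellet or a paler solution, doesn't disclose how many things contributed. Any second inhibitor from the fruit would boost the polyphenols' reputation undeservedly.

Apple supplies one. A substance called thaumatin-like protein stays in the liquid, and the fraction containing it inhibits this enzyme. Before crediting polyphenols, the laboratory should run extract from 20–35 mg of flesh on a Coomassie-stained protein gel, looking for a band near 33 kilodaltons. It should then separate the extract by gel filtration, check that the polyphenol portions lack that band, and test protein and polyphenols individually.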